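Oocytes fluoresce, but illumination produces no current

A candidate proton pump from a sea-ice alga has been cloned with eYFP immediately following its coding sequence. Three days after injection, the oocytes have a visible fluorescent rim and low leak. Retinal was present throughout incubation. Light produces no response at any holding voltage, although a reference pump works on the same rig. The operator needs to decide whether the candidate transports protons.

Possible causes: The adjoining tag may be disabling the pump, even at the cell surface. Substituting a small epitope can fail in the same way. Delivery may also be too weak, so removing the tag is not a complete test.

Action: Log the result as undetermined and build both of these constructs.

1. Make the untagged candidate, preserving its native C terminus.
2. Assemble rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten Coccomyxa rhodopsin residues, the candidate minus any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal, in that order.

Run them with the original and the reference in shared oocyte batches. Use about 30 ng of cRNA, allow two to three days at 16°C in 1 µM all-trans-retinal, and test from −120 to +30 mV.

Interpretation: Recovery with the first construct points to the tag. A brighter surface and more current with the second suggest limited delivery. This remedy has a thin evidence base, so follow continued silence with an independent assay of untagged protein.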